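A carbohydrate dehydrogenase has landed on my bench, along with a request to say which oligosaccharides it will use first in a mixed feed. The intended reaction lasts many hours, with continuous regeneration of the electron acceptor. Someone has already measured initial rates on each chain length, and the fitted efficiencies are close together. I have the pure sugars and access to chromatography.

First I must put the sugars together under the intended conditions and track each one, with its acid, while conversion is still incomplete. Reading equal consumption from the efficiencies is tempting, but isolated assays can understate an advantage for longer chains. That is no established rule, so my mixture has to decide. I will use equimolar triplicates and check that each sugar-plus-acid total holds steady. For converted fractions f, a ratio ln(1 − fA)/ln(1 − fB) convincingly above one will tell me that A is preferred to B.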